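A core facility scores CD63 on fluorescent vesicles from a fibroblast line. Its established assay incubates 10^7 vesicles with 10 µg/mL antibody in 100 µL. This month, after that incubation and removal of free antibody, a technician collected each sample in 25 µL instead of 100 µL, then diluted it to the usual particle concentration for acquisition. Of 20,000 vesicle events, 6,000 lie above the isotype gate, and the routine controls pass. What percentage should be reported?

A hasty correction for the smaller volume would inflate a sound result. A vesicle scores positive when it binds enough antibody to cross the gate, so labeling depends on conditions during incubation. Shrinking that incubation at fixed vesicle number and antibody concentration can lower CD63 positivity about fourfold, even with apparent antibody excess, and calls for testing volume and input marker by marker.

Here the volume changed only after binding and washing were finished. The ordinary calculation therefore holds: 100 × positive events ÷ vesicle events = 100 × 6,000 ÷ 20,000 = 30%.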